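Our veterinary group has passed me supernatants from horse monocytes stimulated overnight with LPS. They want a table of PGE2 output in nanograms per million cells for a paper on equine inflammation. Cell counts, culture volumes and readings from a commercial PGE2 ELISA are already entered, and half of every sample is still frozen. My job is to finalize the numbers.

I should quantify the frozen samples by liquid chromatography with tandem mass spectrometry before tabulating absolute amounts. Activated monocytes release several cyclooxygenase products, which the ELISA antibody may count as PGE2. I will add a known amount of PGE2-d4 before extraction, separate PGE2 from PGD2 chromatographically, and convert the PGE2/PGE2-d4 area ratio with a standard curve, scaling for volume and cell number. Findings on this bias conflict and may not extend to horses, so I will compare both methods sample by sample. Meanwhile, the ELISA indicates only relative prostaglandin output.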